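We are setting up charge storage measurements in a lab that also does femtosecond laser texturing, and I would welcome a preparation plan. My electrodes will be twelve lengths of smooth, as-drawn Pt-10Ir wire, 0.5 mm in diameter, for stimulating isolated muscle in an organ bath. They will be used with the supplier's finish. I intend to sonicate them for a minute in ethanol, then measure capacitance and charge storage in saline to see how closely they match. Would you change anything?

Your cleaning step is the right one. The case to watch for is Pt-10Ir that has been laser-textured. After texturing near 10 J/cm², a minute of ethanol sonication removes chunks of the texture up to about 10 µm long, although the surface continues to look good. Such electrodes keep more capacitance when cleaned with a CO₂-snow jet. Your wires will keep their smooth drawn finish, so they have neither fragile texture nor laser deposit for the bath to strip. Sonication will simply help lift drawing lubricant and handling grease.

I would proceed as follows.

1. Cut the wires to length while wearing gloves, and hold them only by the ends that will take the electrical connection.
2. Stand them in a clean glass vial with enough fresh ethanol to cover the working portions.
3. Put the vial in the water-filled ultrasonic bath and run it for one minute.
4. Rinse with fresh ethanol and then deionized water, and let the wires dry under a cover.
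5. Expose the same measured length of each wire to the saline. The geometric area is π times the diameter times that length, plus the area of the tip.
6. Connect a reference electrode and a large counter electrode. Cycle within the potential range where water is not electrolyzed until successive traces overlap, using the same limits and scan rate for every wire.
7. Integrate the cathodic current over time for one settled cycle, and divide by area to obtain cathodic charge storage. Measure capacitance by one consistent method across the set.
8. Compare the twelve values, and recheck the exposed length of any wire that stands apart.

Give most of your care to exposed length, because an error there looks just like a difference between electrodes. Go ahead with the ethanol sonication as you proposed.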